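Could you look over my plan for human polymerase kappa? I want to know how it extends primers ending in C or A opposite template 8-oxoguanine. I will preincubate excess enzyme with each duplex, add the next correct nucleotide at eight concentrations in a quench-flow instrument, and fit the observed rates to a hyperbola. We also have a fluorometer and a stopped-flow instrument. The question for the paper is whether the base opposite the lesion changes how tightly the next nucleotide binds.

Your rate curves need an independent binding measurement beside them. When fluorescently labelled, exonuclease-deficient T7 DNA polymerase adds correct dTTP after a T:T mismatch, the rate midpoint is more than ten times the net Kd on a dideoxy primer. Net Kd means the overall dissociation constant, including conformational changes. The gap occurs despite a clean hyperbola and fast nucleotide release, and the altered primer probably accounts for only part of it. That is reason to check kappa.

1. Fit kobs = kmax[dNTP]/(Km + [dNTP]) for each duplex, and call the midpoint Km.

2. Establish whether you can get a fluorescent signal for nucleotide binding. If it needs a label, use the labelled material for the rates too.

3. Make a dideoxy version of each primer so that nucleotide can bind without being added. Run one equilibrium titration on each, with the same label, buffer, free Mg2+ and temperature as the kinetics.

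4. Begin at Km/50 or lower, since a titration starting near Km could miss most of a tighter transition. Correct for inner filtering, the absorption of excitation or emitted light by the sample. Continue until the corrected signal levels off, then fit the net Kd.

5. Compare the midpoints. Agreement within about twofold lets you treat Km as an approximate net Kd. If they are further apart, list them separately with their primers, and assume neither is the affinity with a 3′-OH present.

6. To resolve a disagreement, use stopped-flow fluorescence with the normal primer. First check whether release outpaces extension, because slow release can separate Km from Kd by itself. Then fit the traces together with your product time courses, adding steps only where a simpler scheme fails. Give the scheme alongside the Kd, which depends on it.

Start by looking for the binding signal. If you find none, write the paper as a comparison of kmax, Km and kmax/Km, and drop the claim about binding strength.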